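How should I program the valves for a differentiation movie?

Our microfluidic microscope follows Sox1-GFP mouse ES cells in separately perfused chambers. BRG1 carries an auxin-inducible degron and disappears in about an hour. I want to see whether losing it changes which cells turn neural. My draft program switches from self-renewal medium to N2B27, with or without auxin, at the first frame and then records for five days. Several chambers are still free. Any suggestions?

Best answer: Open the auxin valve 24 hours before the medium switch and leave it open. With simultaneous delivery, lingering BRG1 or slow chromatin changes could let the early decision proceed normally, making BRG1 look dispensable. Fix one chamber at the switch to confirm depletion and preserved pluripotency markers.

Use the free chambers for two series. One delays auxin onset and treats to the end. The other keeps the early onset and flushes auxin out on successive days, with recovery verified. That lead time is extrapolated from one human line, so vary it too.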